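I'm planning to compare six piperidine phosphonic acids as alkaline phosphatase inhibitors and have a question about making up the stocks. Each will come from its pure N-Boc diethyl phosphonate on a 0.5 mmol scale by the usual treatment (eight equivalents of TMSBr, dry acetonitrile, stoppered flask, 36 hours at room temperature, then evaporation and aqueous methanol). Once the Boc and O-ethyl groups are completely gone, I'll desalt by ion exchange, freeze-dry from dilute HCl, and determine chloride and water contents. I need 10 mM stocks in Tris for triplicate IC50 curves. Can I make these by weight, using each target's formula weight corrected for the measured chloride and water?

The balance registers everything in the solid. Correcting for chloride and water gives me the amount of target only if the remainder is all target, so I need to consider what else could survive this sequence.

Silicon residues should leave as volatile trimethylsilanol, its methyl ether or hexamethyldisiloxane. Ion exchange should deal with bromide and inorganic salts. Monoethyl ester and Boc-protected material are excluded by the stated complete deprotection, and the two analyses cover variable hydration and hydrochloride content.

But where have the ethyl groups gone? TMSBr converts them into two equivalents of ethyl bromide, here 1 mmol, which stays in the stoppered flask. Boc can come off in that same mixture, so a secondary amine may share a good SN2 solvent with an alkylating agent for much of 36 hours. Protonation or persistence as a silyl carbamate would protect the nitrogen, and ethyl bromide reacts fairly slowly at room temperature. However, eight equivalents of TMSBr in dry solvent do not guarantee excess HBr, so I can't count on complete protection. I can't predict the extent of N-ethylation, and it could differ with crowding around each of the six nitrogens.

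Would I notice it? An N-ethyl piperidine phosphonic acid has neither Boc nor O-ethyl groups, so it passes the deprotection criterion. It would probably follow the target through desalting, form a hydrochloride and give a similar phosphorus shift. Being only 28 mass units heavier, it would shift the chloride content by an amount I could mistake for variable salt stoichiometry. I would then be weighing a second potential inhibitor as target, and triplicates would simply reproduce the error, possibly changing the ranking.

That risk is enough that I wouldn't make the stocks from corrected weight alone. I'd first run quantitative proton NMR on each final solid against a weighed standard, looking specifically for an N-ethyl triplet near 1.3 ppm and its methylene near 3.1 ppm. Clean samples can be made up by weight as planned, while any containing the N-ethyl compound need purifying or remaking first.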